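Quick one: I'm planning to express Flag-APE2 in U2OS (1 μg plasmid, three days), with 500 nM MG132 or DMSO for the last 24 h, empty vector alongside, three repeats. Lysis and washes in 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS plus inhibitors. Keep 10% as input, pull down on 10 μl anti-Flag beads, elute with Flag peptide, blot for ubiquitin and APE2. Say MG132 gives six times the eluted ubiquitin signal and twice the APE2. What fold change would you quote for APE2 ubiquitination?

The ubiquitin signal in a Flag eluate depends on both how much APE2 you recover and how heavily it is modified, so you divide by recovered APE2. Here that gives 6 ÷ 2 = 3.

MG132 also builds up other ubiquitinated proteins, so could those be sticking to the beads and making the smear? They would have to survive washes containing deoxycholate and SDS, then come off with Flag peptide, which leaves most bead-bound background behind. To explain the whole increase, they would need to supply about two thirds of the MG132 signal. That is unlikely under these conditions, and it would be obvious in your MG132-treated empty-vector lane.

I'd quote "an approximately threefold increase in ubiquitin signal per unit of immunoprecipitated Flag-APE2 with MG132 relative to DMSO." Use unsaturated exposures, calculate the normalized fold change within each repeat, and give the mean and spread of the three.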